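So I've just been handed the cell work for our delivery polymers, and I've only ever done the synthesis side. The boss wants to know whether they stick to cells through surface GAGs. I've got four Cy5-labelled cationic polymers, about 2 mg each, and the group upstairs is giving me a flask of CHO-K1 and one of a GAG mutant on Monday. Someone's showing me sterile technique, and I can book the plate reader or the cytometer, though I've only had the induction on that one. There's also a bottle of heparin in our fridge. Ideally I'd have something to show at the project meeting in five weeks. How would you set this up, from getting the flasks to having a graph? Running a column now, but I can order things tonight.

I'd compare binding to the two lines by flow cytometry at 4 °C, where uptake is minimal. Cationic polymers stick to plastic, which a plate reader would count as binding. Five weeks and 2 mg each should be plenty.

1. Tonight, order Ham's F-12, fetal bovine serum, PBS, trypsin, enzyme-free dissociation buffer, BSA, DAPI, culture-grade DMSO, flasks, cryovials, low-binding tubes, 10E4 anti-heparan sulfate antibody and a fluorescent anti-mouse IgM secondary. Book the cytometer, with help for your first run.

2. On Monday, ask which mutant it is: pgsA-745 lacks heparan and chondroitin sulfate, whereas pgsD-677 lacks only heparan sulfate. Use their medium recipe, usually F-12 with 10% serum at 37 °C and 5% CO2.

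3. In week one, split about 1:10 twice weekly and freeze backups, handling the lines separately. Stain both with 10E4 for flow, including DAPI and secondary-only controls. Even low-passage mutant stocks can contain GAG-producing cells that take over and hide a real difference. If some stain positive, get another stock and test it, or subclone (about three weeks). Make 1 mg/mL polymer stocks and freeze aliquots in the dark.

4. In week two, pilot one polymer at 0.1, 0.3, 1, 3 and 10 µg/mL. Lift cells without trypsin, which strips proteoglycans. Incubate 200,000 in 100 µL PBS with 0.1% BSA and polymer for 30 minutes on ice. Wash twice cold (300 g, five minutes), add DAPI and collect 10,000 live single cells. Include unstained cells, and exclude DAPI-positive ones because dead cells soak up polymer.

5. In weeks three and four, test all four polymers on three separate days at a nontoxic, subsaturating dose. Include each premixed with 100 µg/mL heparin, and repeat the 10E4 stain alongside.

6. In week five, plot background-subtracted median Cy5 as a percentage of K1 for each polymer, showing each day's point. Raw brightness isn't comparable if labelling differs.

Much lower binding to the mutant supports GAG dependence, though expect some to remain. Heparin competition alone is weaker evidence, since it complexes polycations whatever they bind on cells. If the lines look alike, lower the dose and check for free dye. Equal binding is inconclusive unless that passage of the mutant stained uniformly negative and K1 positive. If the mutant is mixed or grows poorly, treating K1 with heparinases and chondroitinase ABC is a good fallback.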